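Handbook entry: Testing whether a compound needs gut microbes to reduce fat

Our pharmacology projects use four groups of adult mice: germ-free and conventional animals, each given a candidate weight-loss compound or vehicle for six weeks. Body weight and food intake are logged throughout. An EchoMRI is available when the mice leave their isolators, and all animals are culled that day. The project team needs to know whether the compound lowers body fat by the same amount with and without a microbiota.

Base the comparison on fat depots weighed by a blinded dissector. EchoMRI appears to treat a varying fraction of the large germ-free caecum as fat. At worst this may approach half the reported fat, enough to hide or mimic a difference in drug response.

1. Name depot mass as the primary outcome in the protocol. The scanning error changes from mouse to mouse, so neither calibration nor a fixed correction will remove it.
2. Scan the animals alive if you want lean mass. The caecum affects this value fairly consistently, so it can serve as a size covariate.
3. At the cull, assign one operator to weigh the mouse, lift out the full caecum and weigh it. Left in place, the organ would identify germ-free animals immediately.
4. Send the coded carcass straight to dissection. A repeat scan is no remedy, because taking out the caecum can increase fat readings in conventional mice. Subtracting its mass from body weight also leaves scanned fat uncorrected.
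5. Have a second operator, ignorant of group and caecal size, dissect and weigh interscapular brown, inguinal white and visceral white fat. Use written anatomical boundaries, since trimming decisions alter the weights.
6. For each depot, fit grams = intercept + colonisation effect + drug effect + their interaction + slope × size. The interaction tests whether the response depends on microbes. For size, use lean mass or body mass minus full caecum, because about a tenth of a germ-free mouse's weight is caecum.
7. Chart scanned fat against combined depot mass by group. Raised or more scattered germ-free values suggest interference. This check matters because the supporting evidence is confined to young, chow-fed males in one laboratory.
8. Report depots as an index, since dissection misses some fat. For cohorts with scans alone, state that similar fat mass across colonisation states cannot be established.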